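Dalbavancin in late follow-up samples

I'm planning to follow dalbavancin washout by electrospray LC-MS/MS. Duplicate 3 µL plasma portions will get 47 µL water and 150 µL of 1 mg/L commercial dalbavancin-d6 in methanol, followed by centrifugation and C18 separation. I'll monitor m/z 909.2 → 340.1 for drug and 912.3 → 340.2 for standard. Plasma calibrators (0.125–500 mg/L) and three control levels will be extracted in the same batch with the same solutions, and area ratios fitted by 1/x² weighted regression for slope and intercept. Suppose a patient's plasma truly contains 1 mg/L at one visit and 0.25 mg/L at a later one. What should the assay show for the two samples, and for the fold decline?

Your internal standard deserves the first look, because 150 ng added to 3 µL is equivalent to 50 mg/L in plasma. If it contained, say, 0.1% unlabelled drug, it would add 0.05 mg/L of apparent signal. However, every calibrator receives the same addition, so your fitted intercept removes it. It would compress the decline if you forced the line through zero or changed solutions between calibrators and samples. Here it only costs precision, and would need to be several times the 0.25 mg/L signal to blur the result badly. Your usual blank with internal standard will show its size.

In the other direction, the drug's heavy isotopes can contribute to the standard's channel. That might bend the top of the curve, but is negligible in these samples, where standard exceeds drug at least fiftyfold, and your weighting anchors the low end. Adsorption to plastic should also be small, since plasma protein and then 75% methanol keep the drug dissolved, and calibrators share the same handling.

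You should read about 1 mg/L and 0.25 mg/L, a roughly fourfold decline. The lower result will be somewhat noisier, being only twice your lowest calibrator, but should not be systematically inflated.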